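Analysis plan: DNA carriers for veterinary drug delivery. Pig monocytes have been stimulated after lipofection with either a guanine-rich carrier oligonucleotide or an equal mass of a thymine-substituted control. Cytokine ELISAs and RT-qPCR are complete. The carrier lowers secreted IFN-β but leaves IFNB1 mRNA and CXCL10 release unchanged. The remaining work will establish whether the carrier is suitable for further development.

Suitability will depend on viability and direct translation measurements. CXCL10 release will not count as evidence of health, because it can persist through a global shutdown in human monocytes. This remains to be checked in pigs.

We will profile polysomes eight hours after transfection, reading their loss as global shutdown. Four fractions will each receive equal foreign RNA before extraction and RT-qPCR. Each transcript's share per fraction will be 2^(Ct_spike − Ct_target), divided by the sum across fractions. A lighter IFNB1 distribution with a heavier CXCL10 distribution will indicate selective escape.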